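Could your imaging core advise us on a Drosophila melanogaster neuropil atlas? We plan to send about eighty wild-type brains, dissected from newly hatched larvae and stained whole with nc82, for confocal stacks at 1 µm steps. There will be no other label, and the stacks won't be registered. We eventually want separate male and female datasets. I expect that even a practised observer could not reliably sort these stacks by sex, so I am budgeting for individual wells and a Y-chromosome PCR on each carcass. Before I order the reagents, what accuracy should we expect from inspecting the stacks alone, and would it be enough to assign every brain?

What could an observer use to tell the sexes apart? The familiar differences in adult neuropil, such as the enlarged male antennal lobe glomeruli, take shape during metamorphosis. Your larvae have only just hatched. Any differences in a few cells would be hard to see with nc82, which marks active zones throughout the neuropil. Unregistered stacks at 1 µm steps make subtle comparisons harder still.

Could size give it away? Females end up larger, but I expect little difference at hatching. The larvae keep feeding and growing while they wait for dissection, so a few hours of age could outweigh any effect of sex. Fixation and mounting add more scatter.

Could the tissue take up the stain differently by sex? Dense neuropil can bind antibody at its surface and leave the centre dim. But these brains are tiny, and I know of no reason for that to differ between males and females. The gonads do differ early, but they won't be in your stacks.

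Will the carcass give a trustworthy answer, then? It has plenty of nuclei for PCR. Yeast and bacteria in the gut should not amplify with specific Y primers. Its own nucleases can degrade DNA after dissection, though, and such a small scrap is easily lost. Either would make a male look female. Stray tissue from a neighbour could do the reverse, which your individual wells help prevent.

So I expect about 50% accuracy from inspection, essentially chance, and I am confident it would not be enough to assign every brain. Order the reagents and go ahead as planned. Include an autosomal control amplicon in each reaction, so that a failed PCR is never scored as female.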